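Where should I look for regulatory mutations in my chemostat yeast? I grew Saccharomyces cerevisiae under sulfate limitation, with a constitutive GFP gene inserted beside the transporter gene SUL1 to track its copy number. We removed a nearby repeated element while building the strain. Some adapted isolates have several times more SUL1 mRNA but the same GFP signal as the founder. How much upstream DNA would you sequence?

Start with the whole upstream intergenic region, but count SUL1 copies before assuming the cause is regulatory. Your chemostat favors more transporter and gives no reward for GFP, so an amplified segment can carry SUL1 and omit its nearest neighbor. Removing one repeat leaves other routes to amplification open. Higher GFP would have supported a gain, whereas normal GFP cannot exclude one.

Extract DNA after as little unselected growth as possible, since extra copies can be lost. Compare SUL1 by qPCR with a single-copy locus on another chromosome. Subtract reference Ct from SUL1 Ct, then subtract the founder's value to get ΔΔCt. For efficiencies close to 100%, relative dosage is 2^(−ΔΔCt). Judge it against founder replicates.

If dosage accounts for the mRNA increase under matched growth conditions, amplification is sufficient. A clear excess of mRNA per copy suggests another change, so sequence the same isolates. Junction sequencing can confirm where an amplified segment ends.

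The evidence I am drawing on comes from one bacterial locus, so only your own measurements can say how often this happens in your yeast.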